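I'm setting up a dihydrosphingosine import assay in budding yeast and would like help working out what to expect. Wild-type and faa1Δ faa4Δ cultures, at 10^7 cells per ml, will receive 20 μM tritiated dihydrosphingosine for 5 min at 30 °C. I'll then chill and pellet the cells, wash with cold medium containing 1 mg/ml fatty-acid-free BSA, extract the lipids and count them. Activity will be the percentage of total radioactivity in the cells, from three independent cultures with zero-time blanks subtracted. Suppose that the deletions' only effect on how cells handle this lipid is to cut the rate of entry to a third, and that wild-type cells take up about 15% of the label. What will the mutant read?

Start with how much the substrate is depleted. Wild-type cells take up 15% of the label, so the medium falls only from 20 to about 17 μM. Both strains therefore see nearly constant substrate, and accumulation should be close to proportional to the entry rate. That gives a first estimate of 15% divided by three, or 5%.

Allowing for depletion changes this very little. If uptake is first order, the wild type leaves 0.85 of the label outside, and a strain with one third of the rate constant leaves the cube root of 0.85, or about 0.947. The mutant would then contain 5.3%. If entry is saturated at this concentration, the figure stays at 5%.

Since you count what remains in the cells, faster export could in principle look like slower import. That would require the deletions to alter export, however, and you have specified that entry is the only thing they change. Ordinary first-order efflux shared by both strains would scale their signals almost equally. Even if that exchange reached equilibrium within the 5 min, the mutant would read only about 5.6%. Your zero-time blanks remove the immediate binding that would otherwise compress the difference.

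Expect the mutant to read about 5% of total radioactivity, roughly one third of the wild-type value. That corresponds to about 1 nmol per 10^7 cells, compared with 3 nmol for the wild type.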